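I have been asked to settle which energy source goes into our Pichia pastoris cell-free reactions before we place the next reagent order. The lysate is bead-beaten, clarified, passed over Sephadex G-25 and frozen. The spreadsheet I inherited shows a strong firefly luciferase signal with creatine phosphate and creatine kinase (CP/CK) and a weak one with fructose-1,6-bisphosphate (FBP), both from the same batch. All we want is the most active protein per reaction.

I can't reject FBP until I have tried it in lysate that never touched the column. CP/CK brings its own enzyme, whereas FBP needs the lysate's glycolysis, and G-25 probably strips out small molecules that this pathway uses. In unfiltered Pichia lysate the order can reverse, with FBP giving about twice the CP/CK yield. The evidence for that margin is thin, so I need my own comparison.

I'll make a fresh batch, clarify it and desalt only half. Each half gets each source at 20 mM, with 35% lysate, the same luciferase template and no-template controls.

Spiking our old stock with NAD and phosphate would be quicker, but that does not appear to replace what is lost. Added NAD can even lower yield in crude lysate, so supplements stay out unless they prove useful.

Next I'll tune FBP together with magnesium, buffer, nucleotides and potassium, and tune CP/CK separately. If crude lysate with FBP matches or beats the best CP/CK combination across independent batches, we can drop both the column and the kinase.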